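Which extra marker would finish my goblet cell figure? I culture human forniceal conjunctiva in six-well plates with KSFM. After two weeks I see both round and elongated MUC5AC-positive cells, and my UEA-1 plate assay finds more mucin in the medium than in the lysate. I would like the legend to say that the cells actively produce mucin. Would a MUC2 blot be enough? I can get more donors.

Add MUC5AC RT-qPCR on days 0, 7 and 14, and follow the protein alongside it. Your cells could stain and secrete from old reserves with no transcript left, and on plastic in KSFM you should expect production to fail. MUC2 protein lingers too, while medium can exceed lysate even as both dwindle.

Freeze dispase-isolated epithelium from your next donors immediately, because much of the drop happens in week one. Leave the explants out of later harvests. Normalize to stable genes such as CYC1, TOP1 and RPL13A, then report 2^−ΔΔCq against day 0 if efficiencies are close to 100%. Accept a negative only when those genes and day-0 MUC5AC amplify.

Blot equal amounts of reduced lysate and measure the MUC5AC smear at about 500 kDa and higher, ignoring persistent 100–200 kDa bands. Plot lysate and medium UEA-1 values separately, per cell protein, with identical collection times.

Write "actively produce" only if transcript and smear stay clear and everything holds from day 7 onward. Published evidence is thin, so judge declines against your own sister-well variation.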